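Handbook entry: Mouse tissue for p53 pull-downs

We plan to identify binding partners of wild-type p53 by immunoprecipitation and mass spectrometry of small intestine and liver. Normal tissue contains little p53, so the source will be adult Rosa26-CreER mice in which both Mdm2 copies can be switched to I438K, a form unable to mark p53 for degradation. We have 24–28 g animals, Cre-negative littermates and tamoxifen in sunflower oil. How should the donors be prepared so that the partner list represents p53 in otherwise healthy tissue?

1. Inject the tamoxifen subcutaneously, giving 3 mg on day 1 and 2 mg daily on days 2–4. This switches the allele efficiently and builds up p53 while weight and gut histology stay essentially normal. Given intraperitoneally, the same doses cause diarrhea, gut damage and weight loss to humane endpoints, so you would be isolating complexes from injured intestine.

2. Treat Cre-negative littermates identically, but weigh and examine the mutants themselves. Controls tolerate either route, and without the switched allele they cannot reveal harm that takes both mutation and procedure.

3. Reserve tissue for histology and recombination at harvest. Even subcutaneously induced donors have persistently raised lipase, indicating pancreatic damage, and a mild, passing rise in liver enzymes. In late harvests, unswitched cells may have repopulated the tissue.

4. If donors with another stress-sensitizing allele sicken after intraperitoneal induction, compare both routes at identical doses in mutant littermates before writing the line off as lethal. The effect is established only for I438K with this driver and schedule.

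For the present pull-downs, make all lysates from subcutaneously induced animals.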